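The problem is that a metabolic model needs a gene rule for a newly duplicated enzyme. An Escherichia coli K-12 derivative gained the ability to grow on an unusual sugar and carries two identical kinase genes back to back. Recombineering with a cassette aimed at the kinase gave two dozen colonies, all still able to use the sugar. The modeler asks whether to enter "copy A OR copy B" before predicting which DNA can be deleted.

Leave the rule provisional. An OR rule claims that either copy suffices, yet every colony could have lost the same dispensable copy.

To resolve this, place each insertion using PCR anchored in the outer flank for A and the repeat junction for B. Verify that the duplication survived. Enter OR only if both single knockouts grow.

If one knockout never appears, probe that copy's expression with an upstream-region reporter and keep it off the deletion list. Its absence does not establish lethality. How often recovery is this uneven is unknown, so count your own independent clones.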